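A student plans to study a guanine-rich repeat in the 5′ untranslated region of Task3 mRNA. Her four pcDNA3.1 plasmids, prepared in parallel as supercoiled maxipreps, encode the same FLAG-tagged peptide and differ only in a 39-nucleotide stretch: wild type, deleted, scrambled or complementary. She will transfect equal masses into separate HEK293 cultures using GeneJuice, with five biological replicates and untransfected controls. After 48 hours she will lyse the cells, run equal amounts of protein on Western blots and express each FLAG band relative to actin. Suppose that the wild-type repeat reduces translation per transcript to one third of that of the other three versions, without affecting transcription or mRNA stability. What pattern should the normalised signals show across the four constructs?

Each FLAG band reflects how much transcript the cells make and how well it is translated, while actin corrects for loading. Actin does not correct for plasmid uptake, so could unequal delivery distort the comparison? That would require a consistent difference between constructs, and these are nearly identical in size, prepared in parallel in the same supercoiled form, and transfected at equal mass. Ordinary variation between cultures should add scatter across five replicates, but is very unlikely to mimic or hide a threefold effect.

The deleted, scrambled and complementary constructs should therefore give similar FLAG/actin ratios, with the wild type at about one third of their level. Untransfected controls should show no specific FLAG band.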